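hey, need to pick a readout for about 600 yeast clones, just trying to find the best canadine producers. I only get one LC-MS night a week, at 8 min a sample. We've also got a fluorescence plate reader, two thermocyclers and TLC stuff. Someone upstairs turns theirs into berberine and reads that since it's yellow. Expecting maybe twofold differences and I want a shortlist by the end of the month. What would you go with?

I'd stay with LC-MS and shorten the method. At 8 minutes, 600 clones take 80 hours, or about seven nights. At 2 minutes they fit into two or three with controls, and measuring canadine directly gives you the best chance of seeing twofold differences.

- Grow the clones in 96-deep-well plates, about 0.5 mL each, with four parent wells and two nonproducer wells per plate. Save glycerol stocks and record final OD.
- Add an equal volume of acetonitrile containing an internal standard such as tetrahydropalmatine, provided your strain doesn't make it. Shake, spin and dilute in water.
- Use a 30 to 50 mm C18 column with a steep acetonitrile gradient and 0.1% formic acid, sending the salt front to waste. Start the first night by comparing a dozen extracts on both methods.
- Rank against each plate's parent wells, then regrow the top 25 in triplicate for the last night.

If the 8 minutes is fixed, use the berberine trick as a prescreen. Borrow the upstairs protocol and run any heating in sealed plates in your thermocyclers. Berberine keeps forming long after most canadine has gone, so allow about 36 hours at 98 °C and check when it levels off. Read fluorescence at roughly 350 nm excitation and 530 nm emission, since broth is already yellow. Berberine fluoresces weakly in water, so try adding DNA or SDS to brighten it. Subtract an unconverted aliquot to correct for flavins and existing berberine.

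Conversion can be incomplete and vary between wells, so first compare about 40 clones and some canadine-spiked blank broth against LC-MS. If the rankings agree, screen everything in duplicate (up to two weeks on your two thermocyclers), run the top 60 by LC-MS, and retest the best from fresh cultures.

If they don't agree, TLC beside a canadine standard can discard the weakest clones, though it won't reliably resolve twofold. Skip pooling, because one twofold winner in a pool of four raises the signal by only 25%.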